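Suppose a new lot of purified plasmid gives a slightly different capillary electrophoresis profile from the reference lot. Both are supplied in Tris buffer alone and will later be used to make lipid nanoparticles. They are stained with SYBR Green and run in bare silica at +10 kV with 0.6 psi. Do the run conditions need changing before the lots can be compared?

**Check:** Look at what the vial contains. At these settings, free plasmid can hide under the main peak of DNA-loaded lipid nanoparticles, an overlap seen only qualitatively and with one plasmid. Measuring free DNA in such a mixture calls for a neutral coating and reversed polarity. These lots contain only plasmid and buffer, so there is no particle peak to hide anything. Reversing would also cost resolution among DNA variants.

**Action:** Keep normal polarity. Run replicates of both lots at matched concentration and staining, and follow up any difference that repeats.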